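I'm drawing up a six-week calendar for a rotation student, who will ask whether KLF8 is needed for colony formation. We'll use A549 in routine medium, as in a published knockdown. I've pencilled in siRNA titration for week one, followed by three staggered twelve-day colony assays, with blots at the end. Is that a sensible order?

**Best answer:** Every date depends on a borrowed assumption, that the target is present, and nothing tests it early. Titration by relative qPCR won't, since the control becomes one however weak its signal. Your student could spend the whole rotation on unchanged colonies or off-target toxicity, and learn nothing about KLF8.

That is likely here, because KLF8 mRNA is close to absent in untreated A549, despite the report. Give the first two days to control samples from several unrelated RNA-seq studies, and shortlist lines comfortably above one part per million. Use the rest of that week for qPCR on those stocks and yours. A raw Ct in the mid-thirties, or about five or more cycles behind the housekeeping gene TBP, should halt the schedule for that line. Move a blot with a validated antibody forward too, and start titration only when expression is clear.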